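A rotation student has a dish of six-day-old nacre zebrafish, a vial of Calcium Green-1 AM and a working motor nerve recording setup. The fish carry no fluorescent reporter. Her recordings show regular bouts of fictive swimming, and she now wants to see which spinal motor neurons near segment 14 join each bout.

**How should she deliver the dye?**
She should anesthetize the larva, skin both flanks, soak the undamaged muscle in roughly 40 µM dye for a whole hour in darkness, and rinse.

**Why not uncover the nerves first?**
Motor axons within muscle probably take up the dye. Digging could sever them or let dye reach interneurons.

**What should become labeled?**
Most nearby motor neurons should load, with roughly 5% of dyed cells off target and little sensory labeling. Evidence is sparse and indirect, so she should check using Rhod-2 AM in fish with GFP-marked motor neurons.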